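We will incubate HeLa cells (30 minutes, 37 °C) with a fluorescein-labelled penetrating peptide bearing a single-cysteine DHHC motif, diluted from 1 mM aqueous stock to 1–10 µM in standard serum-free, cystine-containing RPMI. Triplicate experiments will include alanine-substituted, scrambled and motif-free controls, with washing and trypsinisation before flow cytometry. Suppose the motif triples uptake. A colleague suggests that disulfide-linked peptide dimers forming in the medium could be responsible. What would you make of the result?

Your colleague's mechanism could matter in principle, because a dimer carries twice the penetrating sequence and two fluoresceins. The alanine and motif-free controls cannot dimerise, so they would not expose it.

The medium is an unfavourable place to make dimers, though. RPMI contains about 200 µM cystine, a 20- to 200-fold excess over your peptide. A peptide thiol is much more likely to exchange with cystine, becoming capped with cysteine, than to find another peptide. Histidine-bound trace copper could speed oxidation, but you have only 30 minutes at low micromolar concentration. Even if dimers gave ten times the signal per chain, roughly a fifth of the peptide would need to dimerise to triple uptake, which is unlikely here.

If dimers did mislead you, I would trace them to the 1 mM stock, where the peptide is concentrated, has no competing cystine and may sit for days. RPMI has little reductant to undo them. Oxidation should be slow in a fresh or frozen, mildly acidic stock, but can be substantial after storage near neutral pH. A non-reducing LC-MS run on the actual stock would settle this.

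I would read the tripling as a real effect of the motif-bearing sequence, with dimerisation in the medium an unlikely explanation. Provided the stock is monomeric, the entering species is probably free or cysteine-capped monomer, perhaps aided by exchange with cell-surface thiols or disulfides. If the scrambled peptide, which retains cysteine, is also enhanced, credit the composition. If it stays near baseline, the order of the residues matters.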